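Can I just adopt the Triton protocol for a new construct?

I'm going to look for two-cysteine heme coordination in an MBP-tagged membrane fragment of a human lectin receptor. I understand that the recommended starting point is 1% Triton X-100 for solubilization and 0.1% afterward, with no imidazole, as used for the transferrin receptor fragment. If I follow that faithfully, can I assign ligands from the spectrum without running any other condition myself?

A Soret spectrum reports the heme's ligands as they are after purification, and detergent conditions can change them. So start with that protocol, but run a second beside it.

The transferrin receptor fusion shows the two-thiolate split, near 370 and 450 nm, with your recipe and largely lacks it in dodecyl maltoside (DDM) at double the percentage. Fusions of CD74 residues 1–81 and TNFα residues 1–39 show it in both. That is too narrow a basis for assuming that Triton suits every protein, and it doesn't show that Triton preserves the native state.

The check costs one extra column. Set aside half of your membranes, solubilize them in 2% DDM and continue in 0.2%, while taking the other half through Triton. Use fresh Triton kept cold and dark, as peroxides alter heme spectra. Leave imidazole out of both and blank each with its own buffer.

If the band shapes agree, use whichever you like. If only one prep has the split, repeat the pair. When that holds up, take your wild type and cysteine mutants through that entire recipe, percentages included, and publish both wild-type traces.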